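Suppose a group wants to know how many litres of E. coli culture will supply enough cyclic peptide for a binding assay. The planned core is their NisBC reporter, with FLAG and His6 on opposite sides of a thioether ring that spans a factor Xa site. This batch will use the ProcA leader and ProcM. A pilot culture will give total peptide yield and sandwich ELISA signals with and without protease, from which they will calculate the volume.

The volume depends on the cyclic fraction, so start from what produces each signal. A molecule registers only while its two tags are connected. If N molecules each contribute signal k, the mock digest gives M = kN. Complete digestion separates the tags on linear molecules, leaving only the fraction f whose thioether bridges the cut, so D = kfN. Percent resistance is therefore 100 × D/M, and the volume is roughly the cyclic peptide required divided by (f × total yield per litre).

However, f belongs to the whole substrate that the enzyme meets, tags included. This FLAG reporter is largely resistant with NisBC, but gives no resistant product with ProcM, even on the ProcA leader. With f at zero, no volume is enough. Replacing FLAG with HA makes resistance detectable, although f cannot be assumed to reach one.

Build the pilot with HA and His6. Confirm a good mock signal, include a culture without ProcM to show what survives without a ring, and size the batch from the HA construct's enzyme-dependent resistant fraction.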